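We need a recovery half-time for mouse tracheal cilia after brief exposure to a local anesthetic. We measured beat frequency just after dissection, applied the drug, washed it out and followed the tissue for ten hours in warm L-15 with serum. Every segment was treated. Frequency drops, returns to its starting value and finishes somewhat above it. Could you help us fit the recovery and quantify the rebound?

A quick fit would probably overstate recovery and could invent the rebound. Untreated tracheal cilia speed up over hours, even in your medium, so regaining the starting frequency may still mean substantial inhibition. Your recordings cannot separate these effects.

Repeat with each trachea divided into drug and vehicle segments, washed and filmed on the same schedule. Calculate R(t) = treated frequency / vehicle frequency. The half-time is when R has moved halfway from its value at washout to 1. Claim a rebound only if R reliably exceeds 1 across mice.

You can keep your medium, or use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C throughout. That sustains beating for twelve hours with no calcium, magnesium or buffer added, but expect a rise of about a third. Dropping glucose merely replaces the rise with a decline.

The simple bath has little validation, so pilot it beside your medium for ten hours, checking beating cell counts, bead flow, viability and pH. Because local anesthetic action depends on pH, you should buffer it for this experiment.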